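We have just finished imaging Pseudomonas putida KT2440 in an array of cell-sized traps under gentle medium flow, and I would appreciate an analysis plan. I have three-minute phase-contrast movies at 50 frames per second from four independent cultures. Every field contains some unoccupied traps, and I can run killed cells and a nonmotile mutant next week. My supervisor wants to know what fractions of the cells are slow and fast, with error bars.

Base the classification on how each cell behaves over time. Confined swimmers can alternate between strong motion and extended slow periods, so fitting a histogram of whole-movie scores can inflate the slow fraction in all four cultures alike.

1. Extract each trap's mean intensity in every frame.

2. Move a 250-frame window, which is 5 seconds, along each trace. Calculate M(t) as the window's standard deviation divided by an unoccupied trap's standard deviation.

3. Run both controls at the same flow to calibrate low M values. Keep experimental cells that overlap them, because filtering could cost you roughly half the low mode.

4. Pool M values so that every cell contributes equally. If you see two modes, fit two Gaussians and place the threshold where their weighted densities are equal. Otherwise, report the distribution without classes.

5. Inspect individual M(t) plots. Cells that occupy both levels demonstrate temporary states. If none do, whole-movie scores will serve.

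6. Record each cell's slow-spell durations and q, its fraction of windows below threshold. Label q above 0.9 persistently slow, q below 0.1 persistently fast, and everything else switching. These limits are untested first choices.

7. Give all three fractions, stating the three-minute observation time. If your supervisor needs two, use persistently slow cells over all cells and describe the rest as capable of fast swimming. Separately give mean q, the share of time spent slow, and the number of persistently slow cells indistinguishable from the mutant.

8. Change the window and limits, and repeat using only the first one and two minutes. If the persistently slow fraction has not leveled off by three, report an upper bound and film longer. Compare it with the whole-movie estimate too, since the bias has no well-established size.

9. Obtain error bars by resampling cultures and then cells. Overlapping windows are not independent observations.

These results describe motion in your trap geometry. Conclusions about free-swimming speed require unconfined tracking.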